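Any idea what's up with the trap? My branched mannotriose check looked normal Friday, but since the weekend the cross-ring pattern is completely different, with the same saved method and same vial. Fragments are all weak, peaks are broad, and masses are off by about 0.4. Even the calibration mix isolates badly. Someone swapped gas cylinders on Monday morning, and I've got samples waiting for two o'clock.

The trap has most likely lost its helium after the cylinder swap. Helium both cools the ions and acts as the collision gas, so a shortage explains the broad peaks, mass shift, poor isolation and weak fragments together. Don't recalibrate yet, or you'll save the fault into the calibration.

Check that the new cylinder really is ultra-high-purity helium, that every valve is open, and that delivery pressure meets the specification (about 40 psi on an LTQ). Then compare the ion gauge with Friday's reading. Lower suggests helium isn't arriving, while higher suggests a leak or the wrong gas.

If the supply looks right, suspect air let in during the swap. Purge the regulator and line as the manual describes, and check the disturbed fittings with an electronic leak detector. If it was the wrong gas, replace it and purge likewise.

Allow 30 to 60 minutes to settle, then run the calibration mix followed by your mannotriose. If masses, widths and cross-ring ratios match Friday's, go ahead on the existing calibration.

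A closed valve should leave you ready for two o'clock, but a contaminated line can take hours. If there's no improvement after an hour, try a known good cylinder. If that fails too, freeze the samples and call service with your gauge readings.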